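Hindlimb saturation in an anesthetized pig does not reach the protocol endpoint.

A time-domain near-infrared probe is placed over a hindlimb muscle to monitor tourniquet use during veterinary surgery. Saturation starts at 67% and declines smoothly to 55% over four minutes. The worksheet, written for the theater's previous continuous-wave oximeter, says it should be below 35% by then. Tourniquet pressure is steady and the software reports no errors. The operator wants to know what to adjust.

These readings arise when light passes through skin, fat and muscle and an algorithm converts the returning signal into saturation. Continuous-wave devices rely on assumptions about scattering. Time-domain devices measure it, but a bulk fit still blends muscle with less active overlying tissue. Either feature might contribute to differences between devices, although the cause is unsettled.

Suspect the inherited endpoint first. On resting human forearm, a time-domain system may fall only about 4 percentage points per minute, while a clinical continuous-wave monitor can fall two to three times as fast. Deeper sensing does not guarantee a steeper trace, and oxygen-consumption calculations can also overpredict it. That guidance has a narrow basis, and pig hindlimb needs its own reference values.

1. Verify occlusion by loss of the distal pulse or Doppler flow signal. Do not tighten the tourniquet merely because the decline is shallow.

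2. Choose one muscle and probe separation, and record fat thickness, so that recordings are comparable.

3. Find reference data for a similar instrument, geometry and site in pigs, or collect pilot recordings. Fit the fall over the first minute and the recovery from release to the baseline crossing.

4. Predict the minimum as baseline − rate × duration. This trace averages 3 points per minute. If that rate held, reaching 35% would take (67 − 35) / 3, or nearly eleven minutes.

5. Rewrite the worksheet around a fixed time and a locally established range. Do not prolong ischemia to reach the old number.

6. Before merging old and new records, obtain paired recordings and plot their difference against their mean across occlusion and recovery. Agreement at rest can conceal saturation-dependent differences that an offset cannot remove. Look also for flat stretches at either device's reporting limits.

If flow is absent and signal quality is good, the equipment may need no adjustment. Disagreement alone cannot show which oximeter is more accurate.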